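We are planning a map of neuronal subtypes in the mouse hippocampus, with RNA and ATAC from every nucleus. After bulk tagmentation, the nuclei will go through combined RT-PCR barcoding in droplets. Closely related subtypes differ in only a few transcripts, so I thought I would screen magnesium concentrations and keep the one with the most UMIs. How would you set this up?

Ranking by UMIs alone could cost you chromatin quality. In mouse fibroblasts on one platform, moving from 2 to 4 mM MgCl₂ improves RNA recovery but depresses ATAC fraction of reads in peaks. Score both.

Before encapsulating, mix for final droplet concentrations of 4 mM MgCl₂, 1 µM non-amplifiable decoy DNA and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter. Give reverse transcription 90 minutes at 42°C.

The additives largely repair the fibroblast loss while sparing RNA. Brain yields usable data with this recipe, though their contribution there is unsettled. Use it complete.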